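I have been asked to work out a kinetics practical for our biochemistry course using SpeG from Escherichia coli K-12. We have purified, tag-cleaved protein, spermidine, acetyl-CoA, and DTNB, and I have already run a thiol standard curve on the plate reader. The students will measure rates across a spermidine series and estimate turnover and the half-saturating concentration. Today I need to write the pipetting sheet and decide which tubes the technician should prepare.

I should put spermidine in every enzyme tube and have the students add acetyl-CoA last. Polyamine binding between subunits may prime SpeG, and plain-buffer dilution can understate efficiency by orders of magnitude. The technician will store enzyme in 4 mM spermidine and prepare a 40× stock in 0.4 mM. Students will dilute that twentyfold into twice each final concentration, counting carryover, pre-incubate, and add an equal volume of 2 mM acetyl-CoA. Beforehand, I will lengthen the wait until rates level off. Homologs may differ, so I will also test otherwise identical wells with unprimed enzyme.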